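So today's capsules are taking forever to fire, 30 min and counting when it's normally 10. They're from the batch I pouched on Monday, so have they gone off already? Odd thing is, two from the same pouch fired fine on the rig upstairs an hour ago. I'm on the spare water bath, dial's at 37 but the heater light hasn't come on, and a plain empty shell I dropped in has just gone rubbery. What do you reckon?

I reckon the bath is cold. Gelatin swells and goes rubbery in cool water but needs to be near body temperature to dissolve promptly, and the two that fired upstairs say the pouch is fine.

1. Put a thermometer in the test vessel itself. I'd expect it to read below about 30 °C.
2. If it's cold, check the power, heater switch, water level and any over-temperature reset. If it still won't heat, label it faulty.
3. Move upstairs, or use a stirred beaker on a hotplate. Starting with warm water saves waiting.
4. Once the medium reads 37 °C, drop in an empty shell. It should break up within a few minutes, and then you can rerun with fresh capsules from the same pouch.

If the vessel really is at 37 °C, replace the medium with some from upstairs and repeat the empty shell test.

Log this run as invalid with the measured temperature, and don't reuse the soaked capsules. Take them out before reheating, as they may still fire.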